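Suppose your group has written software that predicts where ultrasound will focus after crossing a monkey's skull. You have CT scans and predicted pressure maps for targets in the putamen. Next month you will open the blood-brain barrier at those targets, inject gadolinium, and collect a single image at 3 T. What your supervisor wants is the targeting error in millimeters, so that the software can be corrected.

Your error is the distance between the predicted focus and the center of the opening. So what could move that center? On MPRAGE, a weakly enhancing patch may vanish, and the center shifts toward whatever remains. Try FLASH for a flatter background, and a bright artery may join your outline and drag the center sideways. You would be correcting the software for an imaging mistake.

You need the blood to go dark. Choose T1-SPACE, a T1-weighted 3D turbo spin echo with variable flip angles. Its echo train suppresses flowing blood and preserves the signal of gadolinium lodged in tissue. Enter a TR of 700 milliseconds, a TE near 6.4, and half-millimeter isotropic voxels. Inject 0.1 millimoles per kilogram, with identical timing every session.

Then align the image with your planning anatomy, outline every fragment along the beam, and average the voxel coordinates to get your center. View each fragment in three planes, because sluggish veins can still shine.

Not every lab finds an advantage, so run a gradient echo alongside your first few scans, alternating which comes first.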